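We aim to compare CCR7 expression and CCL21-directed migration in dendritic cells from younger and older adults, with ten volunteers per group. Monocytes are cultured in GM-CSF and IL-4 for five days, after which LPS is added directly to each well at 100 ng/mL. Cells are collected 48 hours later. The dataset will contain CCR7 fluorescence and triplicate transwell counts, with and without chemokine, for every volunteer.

The cultures will proceed as written. Leftover IL-4 suppresses CCR7 and needs washing out when TNF-α alone drives maturation. These cells receive LPS, with which IL-4 has little or no effect on CCR7, so no removal step is needed. For each volunteer, we will average the triplicates, subtract migration without chemokine and express the difference as a percentage of input. Age groups will be compared on this value and on CCR7 fluorescence using Welch's t tests, treating the volunteer as the unit and reporting differences with 95% confidence intervals.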